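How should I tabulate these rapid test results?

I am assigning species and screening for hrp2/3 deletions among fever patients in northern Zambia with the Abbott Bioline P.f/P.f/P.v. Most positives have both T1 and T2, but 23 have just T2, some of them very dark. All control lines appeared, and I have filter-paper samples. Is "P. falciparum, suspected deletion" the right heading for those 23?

Best answer: No, head that column "malaria positive, species unresolved" and leave it out of your falciparum total. On this cassette, most P. malariae and P. ovale infections appear to give exactly that pattern, so your heading could inflate both falciparum and deletion counts. A dark band does not identify the species. Treat promptly with falciparum cover, run PCR for all four species, and pursue deletions only where falciparum is confirmed. Not every lab finds this cross-reaction, so cross-tabulate bands against PCR species to see whether your site does.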